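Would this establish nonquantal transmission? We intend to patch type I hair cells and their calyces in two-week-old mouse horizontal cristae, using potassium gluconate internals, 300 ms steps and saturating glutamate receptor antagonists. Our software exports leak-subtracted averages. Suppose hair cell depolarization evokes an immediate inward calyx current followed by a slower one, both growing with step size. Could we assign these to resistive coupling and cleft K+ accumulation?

Best answer: Most readers will ask about glutamate, but your saturating antagonists take care of that.

The harder issue is that you would be crediting a cell with a signal that its electrode could also supply. Current leaving an exposed pipette carries ions with it, and a nearby membrane can respond to them, promptly and in proportion to the command.

Your hair cell pipette holds concentrated K+ right beside the calyx. If its seal goes, positive steps can drive tens of nanoamps through the tip, probably delivering K+ by ionophoresis. Both of your components can then appear without an intact hair cell, and antagonists won't exclude this. You could end up assigning two synaptic mechanisms to one bad electrode, with leak subtraction hiding the evidence.

The result would therefore establish nothing until you examined the unsubtracted presynaptic traces from the same sweeps. Look for a resistance above roughly 100 MΩ, membrane capacity transients during ±10 mV steps around −100 mV, and voltage-dependent activation with tails. A failed electrode gives a straight, offset-corrected current–voltage plot through zero. Judge by shape, because a healthy cell's conductance can approach an open tip's.

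Next, see whether the calyx jumps equally at onset and offset, and whether its slow time constant lies within about 10% of its relaxation after its own +10 mV step. Both point to the artifact. Discard failed sweeps, and wherever the presynaptic record is missing, leave transmission unclaimed.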